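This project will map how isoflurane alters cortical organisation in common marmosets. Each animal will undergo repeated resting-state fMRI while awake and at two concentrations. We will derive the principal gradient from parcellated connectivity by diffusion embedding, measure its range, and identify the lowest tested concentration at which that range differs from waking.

In coarsely parcellated macaques, kernel and density change which anaesthetic conditions show significant narrowing. Marmosets may behave differently, so we will test both, along with alpha.

Our primary setting will be normalized angle, 10% density and alpha 0.5. Single changes will cover cosine, 50% and 90% density, and alpha 0.1 and 0.9. Any sensitivity claim will require consistently larger, same-direction effects (within-animal difference divided by scan-to-scan standard deviation) in low-motion, well-connected scans. We will report all six analyses, take the lowest effective concentration from the primary one, and label it pipeline-dependent if the others disagree.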